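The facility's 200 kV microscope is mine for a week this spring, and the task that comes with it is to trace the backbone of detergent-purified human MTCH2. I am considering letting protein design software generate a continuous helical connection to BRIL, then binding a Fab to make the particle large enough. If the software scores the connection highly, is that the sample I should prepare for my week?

Neither a design score nor my choice of microscope settles this, because the trouble lies with the sample. Designed BRIL fusion yields crisp BRIL and MTCH2 density too poor to trace. MTCH2 does become buildable when it carries the nanobody-binding loop from its relative UCP1 and the nanobody is enlarged, most likely because that attachment is stiffer. For spring, I will clone the chimera with UCP1 198–218 replacing 203–222, plus L199V, A200Y and T226A. I will bring grids of it bound to pMb65 adapted for NabFab, together with NabFab and an anti-Fab nanobody.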